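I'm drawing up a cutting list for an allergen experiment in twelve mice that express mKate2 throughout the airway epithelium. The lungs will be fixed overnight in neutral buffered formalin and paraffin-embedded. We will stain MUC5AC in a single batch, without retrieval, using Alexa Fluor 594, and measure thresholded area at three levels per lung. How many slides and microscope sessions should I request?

Variation between staining runs would usually complicate the schedule, but your single batch takes care of that.

The count depends more on whether a channel used in life is really empty after processing. Detection needs only a surviving fraction, so abundant signals are easily written off too soon. The bond joining ubiquitin to cysteine is considered very fragile, yet enough can withstand boiling and digestion for mass spectrometry to find it.

Your abundant signal is the reporter. Mucin-free epithelium could score as positive, raising the baseline and hiding the allergen's effect, however many slides you cut.

Native mKate2 can fluoresce in dewaxed paraffin sections without any antibody, and it shares Texas Red filters with Alexa Fluor 594. Book a pilot session before ordering the secondary. Image DAPI-only sections from reporter mice and treatment-matched reporter-negative mice in every channel at the same settings. Plan on Alexa Fluor 647, provided that the reporter alone gives almost no area there. For the main session, request your 36 slides, a DAPI-only neighbour for each mouse, and reporter-negative sections for checking stain specificity.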